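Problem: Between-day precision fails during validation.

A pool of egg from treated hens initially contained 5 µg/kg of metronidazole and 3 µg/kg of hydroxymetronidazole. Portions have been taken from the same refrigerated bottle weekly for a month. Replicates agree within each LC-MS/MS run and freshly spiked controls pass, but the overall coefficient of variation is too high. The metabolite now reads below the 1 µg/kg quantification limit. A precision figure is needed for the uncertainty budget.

The usual first move is to clean the ion source and replace the internal standard. Neither helps if the pool itself is changing. Plot the results by date and look for a decline. A month at 4 °C takes away around 60% of metronidazole and 75% of its metabolite, and anything spiked at extraction escapes that loss. The calculated imprecision then includes storage loss and should not be used as method precision.

To fix this, obtain fresh eggs from treated hens. Homogenise and assay them on arrival, and immediately freeze one-run portions at −20 °C. Repeat the series within a month, thawing each portion once. Freezing the old bottle saves only what remains.

If material must be refrigerated for a month, plan around 5 × 0.40 = 2 and 3 × 0.25 = 0.75 µg/kg. That calls for a concentrating extraction and validated matrix-matched calibration from below 0.75 to above 5 µg/kg, although drift would still spoil between-day precision. These factors are provisional, so check your own stored-to-initial ratio with fresh standards, and do not use them to repair old results.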